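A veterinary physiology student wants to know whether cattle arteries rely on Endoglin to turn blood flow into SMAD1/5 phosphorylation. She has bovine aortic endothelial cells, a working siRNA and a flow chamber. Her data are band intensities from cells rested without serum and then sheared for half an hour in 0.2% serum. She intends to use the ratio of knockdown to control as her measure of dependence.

Each band reflects shear, ligand supply and elapsed time. Ligand supply equals serum fraction times undiluted concentration. Taking BMP9 as 0.5–15 ng/mL, 0.2% gives 1–30 pg/mL, below ALK1's half-maximal 50 pg/mL, where Endoglin's help capturing ligand can matter greatly. Twenty percent gives 100–3,000 pg/mL, where that help may be dispensable.

It follows that she should measure her ratio in unstarved cells in 20% serum. Because cells adapt, she needs both 30-minute and 24-hour samples. In human umbilical vein cultures, expect roughly one initially and above one later. Cattle cells need their own test.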